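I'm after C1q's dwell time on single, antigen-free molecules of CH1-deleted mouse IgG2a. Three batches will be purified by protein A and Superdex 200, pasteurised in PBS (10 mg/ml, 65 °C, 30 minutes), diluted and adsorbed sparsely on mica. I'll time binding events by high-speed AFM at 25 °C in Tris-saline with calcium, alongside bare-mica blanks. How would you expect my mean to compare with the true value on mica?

Your AFM will time how long C1q stays over a particle, whatever that particle is. C1q has six heads, so a cluster of antibodies can hold it far longer than one antibody can: when one head lets go, the others keep it in place to rebind.

Superdex 200 would normally make clusters a minor worry, but you pasteurise after the column. Heating IgG at 10 mg/ml and 65 °C for 30 minutes is essentially the standard recipe for heat-aggregated IgG, an avid C1q ligand. That temperature is around where CH2 begins to unfold, and deleting CH1 leaves the light-chain constant domain without its usual partner, which is unlikely to help. The soluble oligomers can leave the solution clear and won't generally dissociate on dilution.

It wouldn't take many. As a rough illustration, if a tenth of events were on oligomers and lasted twenty times longer, your mean would nearly triple. Oligomers also capture C1q more readily, so they contribute more events than their abundance suggests. Even if true monomers gave no detectable binding, you could still record convincing dwells on antibody particles.

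Bare-mica blanks would miss this because they contain no antibody, and all three batches could agree because all were heated. Sparse adsorption separates particles without breaking them up. You can reject large aggregates by height and volume, but compact dimers and trimers are harder to distinguish from a flexible monomer, especially beneath C1q, and surviving monomers may themselves be heat-altered.

I would expect your mean to be longer than the true single-molecule value on mica, possibly severalfold, though the factor can't be predicted. Drop the pasteurisation, sterile-filter if necessary, and use the fresh monomer peak, checked by mass photometry or analytical size exclusion. Then score only particles that have monomer dimensions before C1q arrives.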